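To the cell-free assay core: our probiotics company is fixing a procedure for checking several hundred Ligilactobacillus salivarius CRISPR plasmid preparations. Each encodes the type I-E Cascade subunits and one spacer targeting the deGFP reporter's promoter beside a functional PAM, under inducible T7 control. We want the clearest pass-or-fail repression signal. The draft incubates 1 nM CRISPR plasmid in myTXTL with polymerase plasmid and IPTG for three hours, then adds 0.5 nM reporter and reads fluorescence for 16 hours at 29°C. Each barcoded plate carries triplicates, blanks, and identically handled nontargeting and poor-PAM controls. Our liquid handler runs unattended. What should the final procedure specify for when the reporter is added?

I need to think about what accumulates before repression can begin. Cascade requires T7 polymerase to be made, five different proteins to be translated, and the crRNA to be processed and loaded. A reporter present from the outset would be transcribed throughout that lag, and because deGFP is stable, the early fluorescence would remain even if repression later became complete. A head start removes much of that floor, and three hours is a reasonable allowance for assembly.

The cost is that the reporter enters an older reaction. T7 expression consumes nucleotides and energy, so I expect less fluorescence than fresh extract would give. However, myTXTL normally synthesizes protein well beyond three hours at 29°C, the CRISPR plasmid is only at 1 nM, and deGFP is readily detected far below its maximum yield. I would accept some lost brightness for a darker repressed well, though waiting longer would spend more capacity for diminishing benefit.

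Could expression burden masquerade as repression? The nontargeting control makes the same proteins and ages for the same time, so it accounts for that, while the poor-PAM control checks that silencing depends on proper recognition. The absence of Cas3 doesn't trouble me, since Cascade bound at a promoter can block transcription without cutting. The second addition brings some dilution and timing variation, but the controls share both, and the unattended handler makes the delay cheap.

I would keep the draft: add reporter to 0.5 nM after three hours of preincubation with polymerase plasmid and IPTG, then read for 16 hours at 29°C. I am fairly confident this will separate passes from failures more clearly than adding everything together.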